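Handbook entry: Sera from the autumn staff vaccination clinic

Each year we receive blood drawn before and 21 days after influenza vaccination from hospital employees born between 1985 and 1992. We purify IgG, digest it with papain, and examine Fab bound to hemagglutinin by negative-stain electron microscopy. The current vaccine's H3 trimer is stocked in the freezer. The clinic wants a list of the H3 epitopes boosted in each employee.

Most newcomers reach for the vaccine trimer alone. However, recalled antibodies may bind it too weakly to stay attached as Fabs, while holding firmly to a childhood strain.

1. Also prepare H3 trimers from the early 1990s and early 2000s, because these resemble the employees' earlier exposures.

2. Set up both bleeds with every trimer separately. Strains are indistinguishable in stain, and each needs its own baseline to reveal boosting.

3. Leave about 500 µg of digest with 10 µg of trimer for 16–20 hours at room temperature. After size exclusion, stain promptly at about 20 µg/mL, keeping delays equal because complexes keep dissociating.

4. Record 100,000–400,000 particles per sample so that three-dimensional classification can separate neighboring sites.

5. List every site whose occupancy rose on any trimer, since one strain may reveal what another misses. Call unseen sites undetected.

6. Verify gains confined to older trimers by competition assays on paired sera, because evidence for these misses is limited and their frequency within a subtype is unknown.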